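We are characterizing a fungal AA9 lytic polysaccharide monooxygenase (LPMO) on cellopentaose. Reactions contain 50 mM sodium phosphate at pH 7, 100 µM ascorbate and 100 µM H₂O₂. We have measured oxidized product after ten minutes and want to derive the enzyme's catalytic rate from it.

Most people would divide product by time and enzyme concentration. But product accumulates only while enzyme survives, and copper needs reducing again every n cleavages, roughly twenty. Turnover v therefore requires v/n reductions per second. Reduction is not limiting while k_red × [ascorbate] ≫ v/n, where k_red is its rate constant.

In some LPMOs, phosphate cuts k_red about tenfold and hastens inactivation, so yield can fall while initial rate holds. Evidence covers few enzymes, so compare phosphate with MOPS separately for reduction (anaerobic stopped-flow fluorescence), initial slope and lifetime (complete progress curves).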